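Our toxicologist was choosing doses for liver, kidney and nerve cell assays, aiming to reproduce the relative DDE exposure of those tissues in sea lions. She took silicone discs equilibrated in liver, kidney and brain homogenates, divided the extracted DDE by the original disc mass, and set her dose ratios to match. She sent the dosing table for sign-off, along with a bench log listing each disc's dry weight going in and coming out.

These discs sat in different organs, so their uptake of DDE-bearing lipid may differ twofold or more, skewing dose ratios by perhaps 5–20%. Tissue fat content cannot predict this: brain typically adds about 0.3% to disc weight, half what leaner kidney adds. The evidence is slim, and her log will show whether it holds.

She should reset the doses from C = A/[m(1 + Kf)], taking blank-corrected DDE (A), starting mass (m) and fractional weight gain (f) from each individual disc. K is DDE's lipid/silicone partition coefficient, with 23 a rough substitute.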